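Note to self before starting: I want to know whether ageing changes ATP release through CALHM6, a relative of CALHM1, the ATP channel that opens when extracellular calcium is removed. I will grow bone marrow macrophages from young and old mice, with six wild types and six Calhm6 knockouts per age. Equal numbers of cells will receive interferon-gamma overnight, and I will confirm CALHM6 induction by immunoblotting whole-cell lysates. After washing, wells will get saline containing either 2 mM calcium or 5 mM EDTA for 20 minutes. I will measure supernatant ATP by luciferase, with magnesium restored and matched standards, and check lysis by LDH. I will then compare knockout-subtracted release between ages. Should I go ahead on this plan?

Would I see release if it happened? A hundred thousand cells at roughly a picolitre each and 3 mM ATP hold 300 pmol. Releasing 1% into 200 µL gives 15 nM, which luciferase detects easily. EDTA would inhibit that reaction, but restored magnesium and matched standards cover it. Lysis of 1% would give a similar signal, so LDH and the knockouts are useful, though they cannot create a specific signal where none exists.

Removing divalent ions can also open connexin hemichannels and slow the enzymes that destroy extracellular ATP. I could therefore see a handsome EDTA response in both genotypes. Subtraction should remove it on average, but a 50 nM background varying by 20% leaves a standard error near 8 nM on my age comparison with six mice per group. CALHM6 needs to contribute substantially.

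That requires it to be at the surface and to open under this treatment. My immunoblot establishes neither, because a whole-cell lysate counts internal protein too. My understanding of CALHM6 is that it can reside largely in intracellular compartments in macrophages, reaching the surface with further activation or at contacts with natural killer cells. That is background knowledge, and I am unsure how much interferon-gamma alone delivers. EDTA acts outside the cell, so it would not directly open an internal pool. Even surface channels need not share CALHM1's response to calcium removal.

I could thus get strong induction, low LDH and a knockout-subtracted value near zero at both ages. That would say nothing about ageing, and I think it is likely enough that I should not spend the old mice yet.

I will first run the planned treatment on about three young mice per genotype, adding surface biotinylation with a cytosolic protein as the leakage control. If CALHM6 reaches the surface and EDTA-evoked release clearly exceeds the knockout's, I will proceed with the age comparison. Otherwise, the aged cohort waits until I have a stimulus that produces CALHM6-dependent release.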